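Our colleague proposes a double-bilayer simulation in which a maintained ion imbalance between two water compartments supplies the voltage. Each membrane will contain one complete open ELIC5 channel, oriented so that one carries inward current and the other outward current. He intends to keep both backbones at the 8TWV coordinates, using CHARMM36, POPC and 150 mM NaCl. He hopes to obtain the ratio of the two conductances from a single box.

Relax the channel before building the double bilayer, and restrain both copies to a relaxed snapshot that is still open.

In voltage simulations, ELIC5 held to its deposited backbone passes the correct outward current but roughly a quarter of the expected inward current. The fault lies in the restrained extracellular domain. Generating voltage by ion imbalance leaves that domain in the same shape, so he should expect the risk to carry over. His two channels could then suggest strong rectification in a protein that has almost none.

The preparation can be done cheaply in a single bilayer. He should restrain the backbone at 5 kcal/mol/Å² for 5 ns, ramp the restraint to zero across 20 ns, and equilibrate for 25 ns. Next come four independent runs of about 1 µs, with no voltage and no backbone restraints. Weak restraints of 0.25 kcal/mol/Å² keep the agonist bound. Once the RMSD has flattened, which takes 500–600 ns, he should save at least two conformations with open, water-filled pores.

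Each conformation then gets its own double-bilayer box. Both membranes should contain the same conformation, held at 5 kcal/mol/Å², so that a structural difference cannot masquerade as a directional one. He should tune the imbalance to give voltage magnitudes of 0, 100 and 250 mV and run three 150 ns replicates at each. The box supplies both signs together. Each channel's conductance is its current divided by the nonzero voltage measured across its membrane.

The established benefit of relaxation in ELIC5 is an inward conductance near the recorded one and an outward-to-inward ratio cut by more than half. Outward conductance ends up about three-quarters too large, so leftover asymmetry should not be read as physiology. Because his voltage method differs, he should compare each direction with recordings before quoting a ratio. The project should proceed with the relaxed snapshots in both membranes.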